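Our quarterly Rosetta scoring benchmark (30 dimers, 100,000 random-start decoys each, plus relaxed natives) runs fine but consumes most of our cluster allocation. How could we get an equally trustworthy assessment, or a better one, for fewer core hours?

I'd replace the random starts with a reusable bank of difficult decoys, built by replica exchange. Even 100,000 random starts can miss deeper false funnels, flattering natives that start inside theirs.

- For fairly rigid dimers, run four independent low-resolution replica-exchange searches, check that they populate the same regions, and refine broadly. This costs roughly one current round.
- Cluster these with previous runs and keep about 1,000 diverse, low-scoring poses per dimer, adding cheap ZDOCK poses to cover minima Rosetta misses.
- Each quarter, repack and minimise these and the near-native poses equally under the new score. Rescoring alone misses shifted minima.
- Add about 5,000 fresh ZDOCK or replica-exchange poses per dimer, refine the best clusters hard, and bank any new competitors.

Later quarters should cost roughly a tenth as much. Check once against your ranking of earlier score versions, and reserve full searches for major changes. If success drops, you have probably uncovered false minima the old benchmark missed. Passes remain provisional.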